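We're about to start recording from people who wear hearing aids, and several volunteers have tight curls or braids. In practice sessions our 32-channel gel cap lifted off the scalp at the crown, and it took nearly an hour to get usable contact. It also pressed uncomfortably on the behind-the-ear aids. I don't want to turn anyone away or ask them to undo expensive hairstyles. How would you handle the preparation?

I'd fit the equipment around the hairstyle, using the cap where it reaches the scalp and individual electrodes where it doesn't. Braids often help, because the partings expose the skin.

- Ask about hairstyle and hearing aids when booking, and offer a date between styles if convenient. Request a clean, dry scalp without oils or leave-in products, and explain that the gel needs rinsing out.

- Measure over the hair and have the next cap size ready. With permission, section loose curls into flat twists or low braids that run between electrode sites, or invite the volunteer to do it.

- Hold the crown down with tubular elastic netting or a light wrap, since lift is probably your main problem. Part the hair through each holder with a blunt applicator and fill from the scalp upwards with thick gel. Use sparing amounts to avoid bridging.

- Prepare the reference and ground first, then your essential channels. Where a gap remains, fix a compatible cup electrode in the nearest parting with conductive paste, and record its position.

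- Choose a cap with generous ear openings, or lift its edge clear with soft foam beside the aid. A chest strap can relieve the pull around the ears. Omit electrodes that sit on the aids, and use a nose or other clear reference for everyone.

- Have volunteers remove their aids during gelling and refit them afterwards, with microphones uncovered. Explain everything beforehand and agree on a stop signal. Then check for whistling and record briefly with the aids on and off to look for interference.

Aim for about 30 minutes, but book 45 at first. If the crown is still poor after ten minutes' work, switch to individual electrodes. For many auditory measures, Fz, Cz, Pz, a reference and a ground are enough, whereas scalp mapping justifies trying longer electrodes or adapters designed for thick hair. Keep warm water, towels and a mirror ready for afterwards.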